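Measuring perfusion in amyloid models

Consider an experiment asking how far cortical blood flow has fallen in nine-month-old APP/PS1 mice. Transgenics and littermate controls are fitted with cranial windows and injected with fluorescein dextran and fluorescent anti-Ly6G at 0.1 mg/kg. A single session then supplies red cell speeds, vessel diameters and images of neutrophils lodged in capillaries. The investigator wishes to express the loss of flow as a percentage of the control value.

Such data arise from a circulation already exposed to an active antibody. Without depleting neutrophils, anti-Ly6G can improve flow, probably by weakening their grip on endothelium. Amyloid mice benefit while controls, with few blockages, barely respond. The percentage therefore probably understates the disease effect, even when some neutrophils remain lodged.

Calculate the deficit from recordings made with dextran alone, and add antibody last to identify cells. Because reports are sparse and conflicting, verify the effect locally by comparing each genotype's flow before and after labelling, with vehicle controls for drift.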